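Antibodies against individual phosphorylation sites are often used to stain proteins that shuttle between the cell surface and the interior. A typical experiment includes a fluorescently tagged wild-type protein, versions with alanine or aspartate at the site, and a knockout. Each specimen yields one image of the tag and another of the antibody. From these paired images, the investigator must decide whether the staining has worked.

Most people first look for antibody signal wherever wild-type protein is brightest, and expect every mutant to be blank. However, the phosphorylated molecules may pass briefly through another compartment, leaving the main pool unstained. Trap them there, for example with brefeldin A if trafficking responds to it, and look for a tag-associated gain that treated alanine and knockout samples lack. Also test the aspartate protein on a blot. Many antibodies ignore it, but when specifically recognized it offers a phosphatase-proof detection control that can stain where wild type cannot.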